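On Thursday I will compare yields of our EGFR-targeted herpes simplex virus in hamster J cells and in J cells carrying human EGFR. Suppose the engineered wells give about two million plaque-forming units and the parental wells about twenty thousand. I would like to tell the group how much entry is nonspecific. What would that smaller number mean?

Yield comes from productive entry by any route, including one the host cells supply. This virus replicates modestly in parental J cells, probably entering through hamster EGFR, and cetuximab cuts that yield to background. Calling my 1% nonspecific would therefore hide a blockable signal, although the comparison would still show the gain from human EGFR. I need both lines untreated, with cetuximab, and with equal isotype antibody. If parental yield falls with cetuximab alone, I will present the blockable part as specific.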